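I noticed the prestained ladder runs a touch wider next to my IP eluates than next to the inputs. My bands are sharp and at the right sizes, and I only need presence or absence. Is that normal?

Yes, that's normal, and with sharp bands at the right sizes it doesn't affect a presence or absence call. Eluates usually contain less total protein than inputs and can differ in salt and volume, so the ladder beside them has more room to spread sideways.

There's no need to rerun anything. If you'd like a tidier gel for a figure:

- Load similar volumes in every lane, topping up the ladder with 1x sample buffer.
- Fill empty wells with the same volume of 1x sample buffer.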